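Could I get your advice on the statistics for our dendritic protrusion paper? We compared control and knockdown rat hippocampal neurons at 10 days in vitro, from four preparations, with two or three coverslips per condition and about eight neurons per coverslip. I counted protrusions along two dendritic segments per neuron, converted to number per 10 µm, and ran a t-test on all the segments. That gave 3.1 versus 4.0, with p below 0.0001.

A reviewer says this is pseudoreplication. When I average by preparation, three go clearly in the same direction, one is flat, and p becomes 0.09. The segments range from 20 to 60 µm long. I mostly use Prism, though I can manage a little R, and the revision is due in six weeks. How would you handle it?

The reviewer is right, since segments share neurons, coverslips and preparations. I'd fit a negative binomial mixed model to the raw counts, with an offset for segment length. In R, use glmmTMB:

`glmmTMB(count ~ condition + offset(log(length)) + (1|prep) + (1|prep:condition) + (1|coverslip) + (1|neuron), family=nbinom2, data=d)`

Give coverslips and neurons unique IDs, and report the rate ratio with its confidence interval. With four preparations its p-value can be optimistic, so also show a paired t-test on preparation means (check that yours was paired), which is itself a defensible Prism alternative. Plot those means over the individual neurons.

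If possible, start three more preparations now, fixing that number beforehand and disclosing the addition. Keep the flat preparation unless knockdown demonstrably failed, and soften the claim if uncertainty remains.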